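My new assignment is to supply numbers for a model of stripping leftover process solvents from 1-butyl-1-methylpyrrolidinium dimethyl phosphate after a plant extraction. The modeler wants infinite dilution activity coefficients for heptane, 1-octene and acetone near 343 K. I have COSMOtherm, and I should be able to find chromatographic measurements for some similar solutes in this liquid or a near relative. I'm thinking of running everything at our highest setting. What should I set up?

I shouldn't assume that more computing buys better numbers. In the ethyl-methyl pyrrolidinium and morpholinium diethyl phosphates, BP-TZVPD-FINE overshoots heptane about tenfold and alkenes around fivefold. BP-SVP-AM1, the cheapest option, lands nearest for hydrocarbons but undershoots, while FINE is best for small ketones. My ions are different, and labs don't all get the same results, so I need my own comparison.

I'll collect two or three measured values each for alkanes, alkenes and ketones. Then I'll calculate them at BP-SVP-AM1, BP-TZVP and FINE, preparing ions and solutes to suit each parametrization. For the cheapest, that means AM1 geometries and then BP/SVP COSMO single points.

If I enter the ions separately, I must halve the coefficients to match ion-pair measurements, unless the program has done it. My score for each family will be the root mean square of ln(predicted/measured), since percentage errors would flatter a level that runs low.

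Each solute gets its family's best level, with FINE kept in a tie. Wherever all three miss the modeler's tolerance, I'll supply measurements.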